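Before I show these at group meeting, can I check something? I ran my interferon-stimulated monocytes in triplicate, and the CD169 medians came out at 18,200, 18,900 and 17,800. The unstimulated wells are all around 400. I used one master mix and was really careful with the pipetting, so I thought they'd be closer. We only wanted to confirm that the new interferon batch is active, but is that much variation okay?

Yes, that is very good agreement. Your triplicates average 18,300 with a standard deviation of about 560, giving a coefficient of variation of 3%. Anything under about 10% is generally considered good for replicate wells of stimulated primary cells. Even with one master mix and careful pipetting, small differences in cell number, washing and acquisition will produce this much spread.

The new interferon batch is clearly active. CD169 is about 46 times higher than in the unstimulated wells, which dwarfs the variation between replicates, so there is no need to repeat anything.

For group meeting, plot the individual wells for both conditions beside one histogram overlay, give the interferon dose and stimulation time, and label the points as technical replicates. You could caption it, "The new interferon batch induces CD169 about 46-fold on monocytes (triplicate wells, CV 3%)."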